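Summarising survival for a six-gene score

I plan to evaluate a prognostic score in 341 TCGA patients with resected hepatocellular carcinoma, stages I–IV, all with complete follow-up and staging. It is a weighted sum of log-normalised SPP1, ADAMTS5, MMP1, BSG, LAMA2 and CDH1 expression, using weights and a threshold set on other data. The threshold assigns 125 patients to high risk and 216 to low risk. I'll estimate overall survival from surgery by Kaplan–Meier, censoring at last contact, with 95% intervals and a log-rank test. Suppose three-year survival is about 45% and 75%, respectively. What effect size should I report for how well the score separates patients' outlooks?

I'll start with what the transcripts go through before they become a score. The tumour cell loses its blood supply, turns hypoxic, and waits through removal and dissection until freezing stops its responses. Stress-responsive messages such as MMP1 or SPP1 could drift during that time. But over minutes to an hour I would expect the drift to be small against the many-fold differences between tumours, and it would have to track later survival to create this gap. More likely it blurs the separation slightly, and that is already included in the performance I am measuring.

Next I wonder whether high-scoring patients are simply older, have more advanced tumours or have worse livers. Some association with stage is likely, since these genes reflect invasion and matrix remodelling, and it could account for part of the gap. But I am asking how well the score separates outlooks, and a score that tracks advanced disease still does that. Adjustment matters if I claim that it adds information beyond clinical factors. With the weights and threshold fixed on other data, the unadjusted comparison is a fair one.

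For the size, 75% minus 45% is 30 percentage points. The group sizes give a standard error of roughly five points, somewhat more with censoring. Under proportional hazards, the hazard ratio is ln(0.45)/ln(0.75), or about 2.8, while the ratio of three-year death risks is 55/25, or 2.2.

I would report three-year survival of 45% versus 75%, an absolute difference of 30 points with a rough 95% interval of 20 to 40, alongside the unadjusted Cox hazard ratio, which should be about 2.8 with a rough interval of 2 to 4. I would take the exact intervals from the data and check proportional hazards. That is substantial prognostic separation, and the planned analysis supports it.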